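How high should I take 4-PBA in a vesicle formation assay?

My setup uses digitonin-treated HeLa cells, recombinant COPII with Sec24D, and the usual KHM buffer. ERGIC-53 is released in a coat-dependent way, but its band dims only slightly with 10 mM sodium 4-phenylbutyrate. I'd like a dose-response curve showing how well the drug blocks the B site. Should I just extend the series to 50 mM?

Best answer: Change the anion before raising the dose. KHM is rich in acetate, which binds the B-site arginines used by both cargo and drug carboxylates, so it may be flattening your response. Switch to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Give the permeabilized cells their final wash in it, keep your coat proteins in chloride, and match sodium with NaCl. Then titrate around 10 mM again. How much acetate hides is uncertain, so compare both buffers at equal ionic strength, with and without drug.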